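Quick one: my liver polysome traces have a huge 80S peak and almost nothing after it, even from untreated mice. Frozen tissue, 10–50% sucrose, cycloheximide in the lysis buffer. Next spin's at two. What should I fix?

The likeliest cause is RNase activity or ribosome runoff as the liver thaws, so make fresh lysate. Pulverize 50 to 100 mg under liquid nitrogen and homogenize the still-frozen powder in 1 mL of ice-cold buffer.

Use 20 mM Tris pH 7.5, 100 mM KCl, 10 mM MgCl2, 1% Triton, 0.5% deoxycholate, 1 mM DTT, fresh 100 µg/mL cycloheximide and 200 to 500 U/mL RNase inhibitor. Add 1 mg/mL heparin, though you'll need LiCl cleanup before any RT-qPCR. Clear at 12,000 g for ten minutes at 4 °C, avoid the fat and load promptly. The gradients need magnesium and cycloheximide too, with no EDTA.

Check that you aren't pelleting the polysomes. About two hours at 36,000 rpm suits an SW41. Also choose liver from a fed mouse, frozen immediately, since fasting or slow collection raises the 80S peak.

At two, run a cultured cell lysate if you have one, alone and mixed with liver lysate. If the liver destroys its polysomes, you have RNase. If the cells alone look bad, suspect the buffers or spin. If they survive mixing, suspect the tissue's collection or storage.

Save some input for an RNA integrity check. If the stored tissue is the problem, harvest fresh liver, ideally perfused with cold PBS containing cycloheximide.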